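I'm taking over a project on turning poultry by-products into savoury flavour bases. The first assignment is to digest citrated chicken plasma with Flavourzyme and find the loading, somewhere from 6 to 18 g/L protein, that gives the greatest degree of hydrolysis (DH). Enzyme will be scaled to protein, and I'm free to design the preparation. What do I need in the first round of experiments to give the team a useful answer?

First I'll divide a batch and dialyse one half, because varying concentration alone could hide a substantial gain. With citrated bovine plasma and Alcalase, skipping dialysis loses about a third of the measured DH even at 5 g/L. I have a different animal and a different enzyme, so I need to find out whether that carries over.

The treated half goes into 14 kDa cellulose tubing in the cold room, with distilled water changes until conductivity is beneath 1 µS/cm. The remainder waits on the same shelf so that storage is matched. Both get a fresh protein measurement, which sets the dilutions and doses.

Triplicate digests of each at 6 and 18 g/L make twelve reactions. I'll assay free amino groups, keeping titration artefacts out of the comparison. Free amino acids escape through the membrane, so I must subtract a separate enzyme-free blank for each preparation.

Should both hydrolyse well with no advantage from thorough dialysis, I'll just dilute. Should the dialysed half win, I won't have learned the mechanism, but I'll run the full series on dialysed stock.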